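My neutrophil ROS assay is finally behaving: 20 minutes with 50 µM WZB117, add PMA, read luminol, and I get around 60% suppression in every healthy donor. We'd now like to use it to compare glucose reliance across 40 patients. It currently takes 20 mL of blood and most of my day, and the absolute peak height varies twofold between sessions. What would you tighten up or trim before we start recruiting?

First, check that the suppression really reflects glucose. WZB117 is phenolic, so at 50 µM it could scavenge oxidants or interfere with peroxidase-dependent luminol chemistry, which would also look consistent across donors. Test it in a cell-free peroxide, HRP and luminol reaction, and compare cells in 5 mM glucose, no glucose and no glucose plus 10 mM 2-DG. If it quenches the signal, use glucose withdrawal or 2-DG for the study. If it passes, add a dose near the IC50 to reveal shifts in sensitivity.

Then trim the preparation. Direct immunomagnetic negative selection from 2 to 4 mL of EDTA blood takes about 30 minutes and usually gives several million neutrophils. You need only 50,000 per well in a white 96-well plate, with unstimulated, vehicle and treated triplicates. Minimize red cells, which absorb light and carry abundant GLUT1.

Twofold variation in peak height is common with luminol. Make your endpoint the treated-to-vehicle ratio of area under the curve over 60 minutes, keeping absolute values as secondary data. Use single-use PMA and inhibitor aliquots, read at 37°C and start at a fixed time after collection, ideally within two hours.

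Before recruiting, repeat three donors on three days to establish your noise. Run a healthy control each session, and record steroids, infection, blood glucose and immature granulocyte counts, which can all shift patient results.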